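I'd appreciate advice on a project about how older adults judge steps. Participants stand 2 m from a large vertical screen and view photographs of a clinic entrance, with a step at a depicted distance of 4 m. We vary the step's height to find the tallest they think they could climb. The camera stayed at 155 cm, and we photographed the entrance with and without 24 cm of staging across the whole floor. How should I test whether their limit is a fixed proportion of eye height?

Measure each participant's perceived eye level in both versions of the entrance before you calculate any proportions. Dividing by 155 and 131 cm assumes that it stays at the photograph's vanishing point. It may start well away from there and rise with the staging, making consistent judgments look like a change in climbing confidence.

1. Following the climbing trials, redisplay each entrance with one standard step, preserving stance and viewing distance.
2. Let participants bring a fine horizontal marker to eye level ten times per version, five from each screen edge. Mix the versions randomly, and use an empty screen as a bias check.
3. Find h, the screen distance from the foot of the step in that version to the person's mean marker position. Subjective eye height is h × 4/2.
4. Divide each climbing limit by this height and by the geometric height. Publish both, with confidence intervals on the paired differences.

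The evidence for subjective scaling is slight and concerns doorways, so see whether the new ratio really is steadier for steps.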